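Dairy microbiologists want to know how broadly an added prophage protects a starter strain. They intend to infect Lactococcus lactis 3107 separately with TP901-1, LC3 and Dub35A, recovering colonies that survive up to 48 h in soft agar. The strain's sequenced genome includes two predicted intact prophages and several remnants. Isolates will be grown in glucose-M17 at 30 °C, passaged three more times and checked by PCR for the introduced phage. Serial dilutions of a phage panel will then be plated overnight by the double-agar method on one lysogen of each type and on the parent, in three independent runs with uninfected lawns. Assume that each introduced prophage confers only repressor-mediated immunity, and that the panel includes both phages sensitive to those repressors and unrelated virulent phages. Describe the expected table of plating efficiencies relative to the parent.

Strain 3107 already carries two apparently intact prophages, which could in principle be induced and cause lysis or stray plaques. However, the parent and all three lysogens share them, so any protection they give cancels in the ratio. Each lawn should also be immune to its own resident phages, and no inducing treatment is used. Occasional spontaneous induction will not clear a lawn, and substantial lysis would show on the uninfected controls. The residents therefore should not alter the expected pattern.

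| Challenge phage | Parent | TP901-1 lysogen | LC3 lysogen | Dub35A lysogen |
|---|---|---|---|---|
| Sensitive to TP901-1 repressor | 1 | Very low | About 1* | About 1* |
| Sensitive to LC3 repressor | 1 | About 1* | Very low | About 1* |
| Sensitive to Dub35A repressor | 1 | About 1* | About 1* | Very low |
| Unrelated virulent | 1 | About 1 | About 1 | About 1 |

*These values will also be very low wherever the phages share immunity specificity.

Very low means roughly 10^-6 or less, often below detection, with any rare plaques probably being immunity-escape mutants. Each prophage gives strong but narrow protection.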